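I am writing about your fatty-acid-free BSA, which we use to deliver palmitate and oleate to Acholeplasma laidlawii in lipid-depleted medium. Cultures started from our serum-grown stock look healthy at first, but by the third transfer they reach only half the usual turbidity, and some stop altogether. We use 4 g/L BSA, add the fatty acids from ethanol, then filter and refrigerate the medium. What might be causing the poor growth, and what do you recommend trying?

The most likely cause is that the cells are receiving less fatty acid than you add, with lipids carried over from the serum masking the shortage until the third transfer. Palmitate readily precipitates when added from ethanol to cool medium and is then lost on the filter. Oleate supply also matters, because A. laidlawii cannot make unsaturated fatty acids.

We recommend binding both to the BSA first. Warm a 10% BSA solution to 37 °C, slowly stir in warm, fully dissolved fatty acid stocks, and mix for 30 to 60 minutes until clear. Filter through 0.2 µm PES and add 40 mL per litre of medium just before use. Aim for final concentrations of 60 to 75 µM each, about two to 2.5 fatty acids per albumin in total, as much higher ratios can be toxic. Use fresh oleate, since oxidised stocks inhibit growth, and keep ethanol at or below 0.2%.

To identify the cause, compare your current medium, the new preparation and a serum control over four transfers. Recovery with the new preparation points to fatty acid delivery or quality. If only serum works, the cells probably need gradual adaptation, so halve the serum at each passage, using a 5 to 10% inoculum. If all three decline, check that the base medium is near pH 8 and transfer before stationary phase.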